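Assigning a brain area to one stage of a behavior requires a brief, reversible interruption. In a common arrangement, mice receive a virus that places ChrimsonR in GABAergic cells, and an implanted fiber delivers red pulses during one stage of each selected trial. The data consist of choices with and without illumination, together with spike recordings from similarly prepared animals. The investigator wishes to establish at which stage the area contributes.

Errors on illuminated trials reflect the entire time the circuit is suppressed, including any time after the light stops. Each pulse recruits inhibition whose effect can long outlive opsin closure and GABA-A currents. Spacing pulses by those constants can overestimate the necessary rate about fourfold and extend inhibition into the following stage.

The correct rate is therefore the lowest that silences the area. Provisional values are 10 Hz for motor cortex and 20 Hz for the superior colliculus, with 2 ms pulses at 635 nm and 2 mW at the patch cable tip. They have a narrow evidential basis and may fail with weaker expression, other opsins or illumination through the skull.

Check each area by optrode in awake, expression-matched animals. Present stage-length trains at 5, 10, 20 and 40 Hz about 20 times each, preceded by 4 s of baseline and followed by several seconds of recovery. Accept the slowest for which suppression, 1 − (train firing / baseline firing), is nearly complete and recovery is short relative to the following stage. Failing that, alter power or pulse duration.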